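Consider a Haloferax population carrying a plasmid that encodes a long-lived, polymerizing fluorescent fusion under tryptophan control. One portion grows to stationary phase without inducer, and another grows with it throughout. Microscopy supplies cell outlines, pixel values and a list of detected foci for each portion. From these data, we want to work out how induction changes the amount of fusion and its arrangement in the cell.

Begin with the concentration C of a stable protein, made at rate s and diluted at growth rate μ:

dC/dt = s − μC.

As growth stops, μ approaches zero, so even leaky synthesis builds up protein. Assembly concentrates that protein into spots.

A cell scores positive whenever its brightest spot exceeds a detection threshold T. Spots of intensity 2T and 20T both pass. Thus equal positive fractions are compatible with a tenfold brightness gap, roughly what to expect between the multiple small spots of uninduced cells and the single focus of induced cells.

To recover what thresholding discards, use shared, unsaturated acquisition settings and measure spot number, size and intensity. Calculate cellular intensity as mean pixel value minus background, and compare it logarithmically with plasmid-free cells.

When growth resumes and synthesis is small, C falls approximately as C(0)exp(−μt), and reversible assemblies can redistribute. This motivates imaging 0, 6, 12 and 18 hours after dilution, with inducer levels unchanged. Uninduced spots should clear by about 12 hours. Persistent bright foci suggest aggregation and call for weaker or briefer induction. Persistence is not biochemical proof, and the brightness ratio needs measuring for each fusion.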